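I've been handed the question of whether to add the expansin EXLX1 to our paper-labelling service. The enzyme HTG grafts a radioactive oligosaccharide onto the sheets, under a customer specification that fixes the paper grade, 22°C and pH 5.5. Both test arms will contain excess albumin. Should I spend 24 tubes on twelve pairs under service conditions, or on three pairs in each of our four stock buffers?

The usual objection, that any added protein might help by preventing enzyme adsorption, is covered by the albumin.

What catches my eye is that 5.5 is HTG's optimum. A helper can seem worthless where its partner is already thriving, and EXLX1 does give insignificant stimulation there while helping clearly at 4.5. If I were asking whether it can ever assist HTG, I'd need several pH values.

That only misleads me, though, if I carry the answer to other conditions. The specification holds us at 5.5, so a gain elsewhere, however real, couldn't change our decision. Little or no benefit at 5.5 would be the correct answer for this service.

I'll run the twelve pairs under service conditions, subtract the normal blanks, and recommend the expansin only if the extra labelling there justifies its cost.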